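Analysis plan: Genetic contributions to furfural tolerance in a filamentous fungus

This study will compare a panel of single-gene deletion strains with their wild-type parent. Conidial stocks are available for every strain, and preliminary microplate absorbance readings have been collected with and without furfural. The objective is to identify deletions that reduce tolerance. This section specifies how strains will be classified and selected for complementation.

Classification by absorbance alone could exclude mutants whose sensitivity appears only on agar. Because their frequency is unknown, every strain will undergo both assays, untreated and at moderate and strong doses, in three independent replicates with wild type. Germination, lag, liquid endpoint inhibition and radial extension will be analyzed separately. Extension will be fitted after growth begins, over several days, and expressed as S = (mutant treated/untreated rate) / (wild-type treated/untreated rate), with values below one indicating sensitivity. Reproducible sensitivity beyond wild-type variation on any outcome will qualify a strain. Exclusion will require negative results in both formats.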